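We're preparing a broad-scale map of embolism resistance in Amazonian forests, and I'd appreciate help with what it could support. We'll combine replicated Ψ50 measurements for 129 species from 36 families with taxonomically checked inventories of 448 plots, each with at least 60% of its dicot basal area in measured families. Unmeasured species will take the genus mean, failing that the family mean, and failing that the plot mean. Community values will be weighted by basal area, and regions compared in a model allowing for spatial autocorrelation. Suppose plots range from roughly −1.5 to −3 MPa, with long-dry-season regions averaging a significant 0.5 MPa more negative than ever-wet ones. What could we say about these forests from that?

The first thing to weigh is the gap filling, since family means conceal real differences among species. That can misplace an individual plot, especially one dominated by an unmeasured species. Across many species and plots, however, these errors partly cancel, and shared averages tend to pull regions together. To manufacture your contrast with, say, half the basal area imputed, the substitutions would need a regional bias of roughly 1 MPa in the right direction. That is unlikely. If dry-region species are more resistant than their wet-region relatives, you will instead have understated the difference. Repeating the comparison in plots with the best species and genus coverage would show how much this matters.

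Neighbouring plots also share floras and so provide less independent evidence than their number suggests, but your spatial model already allows for that.

You could therefore say that the dicot tree communities of long-dry-season regions are composed, on average, of more embolism-resistant taxa, with estimated basal-area-weighted Ψ50 about 0.5 MPa more negative than in ever-wet regions. That is a substantial difference, about a third of the estimated range among plots, and is consistent with seasonal drought filtering community composition. The map supports broad regional patterns, with individual plot values treated as approximate. Ranking forests by their risk of drought mortality would additionally require the water potentials their trees actually reach, because more resistant xylem need not mean a wider safety margin.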